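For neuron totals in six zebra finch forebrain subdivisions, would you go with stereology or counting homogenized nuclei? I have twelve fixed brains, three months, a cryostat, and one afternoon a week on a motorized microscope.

I'd use stereology, because most finch forebrain boundaries are much easier to trace in stained sections than to dissect reproducibly.

Cryoprotect one hemisphere per bird in 30% sucrose, cut at 50 µm, and stain with Nissl or NeuN. Run the optical fractionator with a 100x oil objective, aiming for about ten sections and 150 to 200 neurons per subdivision. Measure mounted thickness, since sections shrink considerably.

Your constraint is roughly 50 microscope hours for 72 estimates, so time one pilot brain now, and collect z-stacks to count offline if needed.

Homogenizing is better if your subdivisions can be reliably dissected from thick slices and you have an ordinary fluorescence microscope available. It's faster and avoids resolving tightly clustered neurons, but destroys the anatomy. Keep the other hemispheres as that fallback. Slicing and subdividing can lose nuclei unnoticed, so if you go that way, measure recovery in a few birds against the same territory homogenized whole from the opposite side.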